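At a glance, each bump in a trace of long DNA repeats looks like a distinct population of molecules. Copy the same sample in a fresh PCR, however, and the bumps may move, possibly because few long molecules get copied. A result can look sharp simply because it has been produced only one way.

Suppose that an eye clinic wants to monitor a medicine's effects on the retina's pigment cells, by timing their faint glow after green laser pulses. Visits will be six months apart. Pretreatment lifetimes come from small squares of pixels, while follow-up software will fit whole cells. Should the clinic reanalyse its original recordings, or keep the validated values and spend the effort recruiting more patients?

Before and after would be calculated differently, and precision within either calculation cannot show the gap between them. Each is like a lone PCR trace, except that this gap has a consistent direction, so extra patients would not cancel it.

Pooling a cell's photons can lengthen its fitted mean lifetime, perhaps by bringing out the glow's faint, lingering tail. A harmless medicine could appear to alter the retina.

The clinic should reanalyse, using one method for every visit. Not all laboratories see the same offset, and light levels and fitting algorithms can affect it, so staff should measure it on recordings processed both ways. For following single cells, the separate fitted components remain too erratic. They should use phasor coordinates, two numbers computed from the decay without fitting.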